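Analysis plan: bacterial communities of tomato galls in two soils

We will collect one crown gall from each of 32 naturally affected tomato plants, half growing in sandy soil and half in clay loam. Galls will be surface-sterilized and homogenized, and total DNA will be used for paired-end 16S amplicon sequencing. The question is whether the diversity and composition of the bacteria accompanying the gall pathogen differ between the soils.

We will amplify V5–V7 with blocking oligos against both tomato chloroplasts and mitochondria. Bacterial primers pick up the rRNA genes of these organelles, and in tomato galls, discriminating primers and size selection alone leave less than a tenth of the reads for bacteria. Blocking both increases the bacterial share around twentyfold, and V5–V7 gives a better share than other blocked regions. Most reads will still be tomato.

Each blocker will match its organelle gene perfectly while mismatching bacterial sequences. A 3′ C3 spacer will prevent the polymerase from extending it.

The first PCR will contain the blockers, 25 ng of DNA and 0.2 µM each of 799F and 1193R in a 25 µL high-fidelity reaction. Our opening bet is 1–2 µM of each blocker, and we will adjust concentration and annealing temperature before fixing the conditions. Products will be bead-cleaned, size-selected and indexed, with an extraction blank carried throughout.

Blocking has not paid off equally in every laboratory, so two extracts from each soil will first be sequenced with and without it. We will accept the protocol if the bacterial share increases and no taxon is consistently lost after subsampling to the same bacterial depth. If it falls short, we would try new oligos first and give a peptide nucleic acid clamp a shot next.

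Reads per gall will be at least D/f, where D is the roughly 10,000 bacterial reads at which gall rarefaction curves flatten and f is the lowest bacterial fraction among our blocked libraries. A fraction of 0.08, for instance, would call for 125,000 reads.

Primer choice alters gall profiles much more than blocking does. All 32 galls will therefore receive the same primers and protocol, and we will compare the soils at equal bacterial depth after removing the remaining organelle reads.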